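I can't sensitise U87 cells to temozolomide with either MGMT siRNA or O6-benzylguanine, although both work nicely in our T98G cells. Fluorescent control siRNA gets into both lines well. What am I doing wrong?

Probably nothing. U87 cells have a methylated MGMT promoter and make little or no MGMT, so there is nothing for the siRNA or O6-benzylguanine to remove. T98G express plenty, which is why both work there. A western of the two lysates side by side should settle it, and U87 then becomes a useful negative control showing that your sensitisation depends on MGMT.

U87 should already be much more sensitive to temozolomide alone. If yours look resistant, suspect the assay length first. O6-methylguanine needs about two rounds of replication to cause harm, and U87 tend to arrest and senesce, so a 48 or 72 hour metabolic assay underestimates the effect. Try roughly 5 to 200 µM and read cell counts at six or seven days, or colonies at about two weeks. Dilute the drug from frozen DMSO aliquots just before use, as it breaks down within hours in medium, and match the DMSO across wells.

Should they still resist in a long assay, check their STR profile and blot for MSH2, MSH6 and MLH1, especially if the stock has been exposed to temozolomide. Mismatch repair loss causes resistance that MGMT inhibition can't reverse.

For a second line that you can sensitise, LN-18 is a good choice. Alternatively, express MGMT in U87 and reverse the resulting resistance with 10 to 20 µM O6-benzylguanine.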